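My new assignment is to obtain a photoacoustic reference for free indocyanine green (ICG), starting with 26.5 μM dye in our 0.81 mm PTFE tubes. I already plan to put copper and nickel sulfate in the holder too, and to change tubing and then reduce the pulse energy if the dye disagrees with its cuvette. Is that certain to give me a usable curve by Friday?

No. I can count on a diagnosis, but I can't promise a reference. In these tubes, ICG will look like a ring, and its spectrum will sit about 20 nm redward of the cuvette's, with the bands nearer the same height.

The dependable part is telling scanner error from a change in the sample. I'll match the absorbers at a peak optical density of 1 per centimeter, record cuvette spectra and inspect the cross-sections. Then I'll multiply each background-subtracted mean by copper's absorbance over copper's signal, wavelength by wavelength. If nickel reproduces its cuvette curve, the scanner isn't behind the dye's mismatch.

My two remedies are unproven. Different tubing might help if dye is aggregating on the wall, while gentler pulses might help if the dye is responding to the laser. The sulfates can't choose between those explanations.

I'll try new tubing first and fresh dye at lower energy second, repeating the comparison each time. If nickel passes and ICG still fails on Friday, I'll keep the calibration, shelve the dye curves and report that we have no reference yet.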